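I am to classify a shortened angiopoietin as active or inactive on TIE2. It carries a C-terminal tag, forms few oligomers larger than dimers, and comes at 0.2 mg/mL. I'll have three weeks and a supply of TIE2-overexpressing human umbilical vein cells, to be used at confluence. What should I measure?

A yes-or-no answer tempts me to take one number per dish. But that number would cover molecules in quite different circumstances, and lumping them can make a sharp response look like none. I remember this from neurons under alternating current: they can fire at two opposite phases, and the averaged timing suggests no rhythm at all.

What would I be lumping? Poorly clustered angiopoietins can activate a little TIE2 at cell-cell junctions and leave the rest alone. That would probably mean dilution, where the neurons have cancellation, but my blot would still err toward zero. I might label a weak agonist inactive.

I don't know that this variant behaves so, and the junctional phospho-to-total ratio is how to find out. I'll titrate from about 300 ng/mL for an hour, with vehicle, angiopoietin-1 and angiopoietin-2 alongside. After staining phospho-Tyr992 and total TIE2, I'll draw several hundred contacts per condition from the total channel and compute background-corrected ratios. I'll write "inactive under these conditions" only if three independent experiments show no rise and the controls behave.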